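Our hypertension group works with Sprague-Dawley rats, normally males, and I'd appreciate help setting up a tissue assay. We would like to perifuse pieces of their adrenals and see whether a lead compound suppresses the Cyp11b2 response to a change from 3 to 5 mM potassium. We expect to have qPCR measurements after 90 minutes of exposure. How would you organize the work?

An inhibition measurement arises in two stages: potassium raises the transcript, and the compound removes some of that rise. If the first stage fails, comparing drug with vehicle says nothing about blockade. This happens in young C57BL/6 mice, where male fragments show no detectable induction at 5 mM although female fragments roughly double their Cyp11b2 mRNA. That pattern cannot be assumed for rats, so check yours.

Begin with both sexes and no compound. From every rat, keep one gland's fragments at 3 mM and give the opposite gland's fragments your 5 mM exposure. Subtract reference Ct from Cyp11b2 Ct, take the stimulated-minus-control difference, and calculate 2^(−ΔΔCt). Summarize each sex on its own, because unresponsive animals drag down a pooled average.

If your males show induction, keep using them. If neither sex does, work on the preparation before adding drug. If only females do, run the compound in females. For now, put females on the order alongside your usual males and let that pilot choose.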